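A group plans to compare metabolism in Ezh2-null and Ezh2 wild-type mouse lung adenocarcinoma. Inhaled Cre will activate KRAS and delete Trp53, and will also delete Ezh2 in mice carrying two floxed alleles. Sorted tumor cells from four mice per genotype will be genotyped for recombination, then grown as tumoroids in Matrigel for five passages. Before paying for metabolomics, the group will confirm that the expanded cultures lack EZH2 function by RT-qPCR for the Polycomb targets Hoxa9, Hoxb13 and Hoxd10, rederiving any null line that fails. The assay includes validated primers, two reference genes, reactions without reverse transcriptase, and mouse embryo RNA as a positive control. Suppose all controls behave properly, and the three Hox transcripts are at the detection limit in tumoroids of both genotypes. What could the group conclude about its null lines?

The embryo RNA amplified and the reference genes behaved, so I can set aside failed primers and degraded samples. These three transcripts really are scarce in the tumoroids. What I can infer from that depends on whether a lung tumor cell without EZH2 would make them.

Removing a repressor only permits transcription, and the gene still needs activators. An embryo contains posterior tissues in which these Hox genes are actively driven, whereas lung epithelium comes from the foregut and may have little to drive them, especially Hoxb13 and Hoxd10. The loci can also stay silent through DNA methylation, PRC1 or residual PRC2 activity supplied by EZH1. The embryo control therefore tells me that the transcripts can be detected, but nothing here shows that deleting Ezh2 would raise them in these cells. Wild-type and truly null cultures could both sit at the detection limit.

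Could the null lines nevertheless have kept EZH2? Cre can leave a floxed allele intact, and because genotyping came before expansion, a few escaping cells could have taken over during five passages. That makes a check worthwhile, although takeover in all four independently derived lines seems less likely to me than three unresponsive markers. Either explanation would produce exactly the readings described.

If the group treats those readings as failure, it will discard four possibly sound lines and spend months deriving replacements that would probably fail the same test. It might even end up selecting an unusual line that expresses Hox genes for unrelated reasons, and then attribute that line's metabolism to Ezh2 loss.

I would conclude that EZH2 status in the expanded cultures is still unknown, and I would keep the lines while postponing metabolomics. In place of the Hox test, I would repeat the recombination genotyping at passage five and immunoblot for EZH2 and H3K27me3 alongside the wild-type lines, normalizing to total H3. Only a line retaining an intact allele or full-length protein would be rederived. I expect most to pass, but with only moderate confidence.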